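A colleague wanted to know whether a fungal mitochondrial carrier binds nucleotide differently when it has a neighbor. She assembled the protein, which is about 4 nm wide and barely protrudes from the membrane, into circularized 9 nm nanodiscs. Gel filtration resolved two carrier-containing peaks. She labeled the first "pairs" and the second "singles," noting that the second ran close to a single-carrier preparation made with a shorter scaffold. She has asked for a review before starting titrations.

These labels could be backwards. A circularized scaffold limits the perimeter, so a second carrier takes the place of lipid and can make the particle more compact.

The fit is the warning here. Subtracting 2 nm for the belt leaves a bilayer 7 nm across, while two carriers need 8 nm. A pair would therefore require an oval, lipid-poor disc.

Estimate the lipids as N = 2(A − nP)/a, with enclosed area A about 38 nm², footprint P about 13 nm², n copies and a = 0.6 nm² per lipid. Roughly 80 lipids remain with one carrier and 40 with two, or fewer after deformation. With little added bulk outside the membrane, the second peak should provisionally be called "pairs."

The shorter scaffold offers no support for her labels, because compact two-copy discs can co-elute with one-copy discs in a smaller belt.

The precedent comes from a barrel protein and may not extend to carriers. She should keep the pools apart, count copies by cryo-EM, and cross-check by calibrated densitometry, where n is twice the carrier-to-scaffold molar ratio.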